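A count based on staining goes wrong when the conditions under study make objects dim.

Cells infected with a fluorescent reporter virus glow at first, then fuse and go dark as they die. Some stay attached, and a fluorescence score calls them uninfected. Looking for their clustered nuclei recovers these advanced infections.

Fungal spores are often assumed to be inside airway cells if an external wall dye fails to label them. Yet spores outside also stain weakly, probably because the cells halt their germination. Their position must be established by three-dimensional imaging. In each case, darkness is misread until structure is examined.

**Exercise**

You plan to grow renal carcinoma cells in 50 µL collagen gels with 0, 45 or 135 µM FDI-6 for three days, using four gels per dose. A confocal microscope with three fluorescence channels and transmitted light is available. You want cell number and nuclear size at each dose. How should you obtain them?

**Solution**

The tempting choice is one stained nucleus per cell, but that makes detection depend on something the drug may alter. Nuclear dye would take the place of the viral fluorescence or wall dye, and unstained cells would be read as lost, taking the evidence of their damage with them.

At the top dose, about half the cells may lack a Hoechst-visible nucleus, for unknown reasons, and a dead-cell dye may miss them. Nuclei rescued the viral count, but here the independent structure must be the cell body.

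Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst 33342 for the final 8 minutes. Find bodies from calcein alone, add ethidium-positive cells, and flag those seen only in transmitted light. List inseparable clusters as colonies. Assign DNA pieces to bodies, then report total cells and the fragmented and undetectable fractions. Where no nucleus is visible, keep the cell and leave its nuclear size blank.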